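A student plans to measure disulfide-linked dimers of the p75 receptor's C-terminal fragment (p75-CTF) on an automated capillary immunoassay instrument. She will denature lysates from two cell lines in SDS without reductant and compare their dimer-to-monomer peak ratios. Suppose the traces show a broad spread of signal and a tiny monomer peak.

**Must monomer be scarce in these cells?**
No. On Western blots of reductant-free lysates, p75-CTF can smear, making faint monomer an unreliable guide.

**What should she try?**
She should try 1% β-mercaptoethanol, which on blots appears to remove smearing yet retain Cys257-linked dimer. Capillaries may behave differently, so she should compare equal, identically heated aliquots at 0% and 1% final.

**When can she compare the lines?**
Once the spread shrinks without the dimer peak weakening, she should prepare both lines that same way and compare their ratios as relative values.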